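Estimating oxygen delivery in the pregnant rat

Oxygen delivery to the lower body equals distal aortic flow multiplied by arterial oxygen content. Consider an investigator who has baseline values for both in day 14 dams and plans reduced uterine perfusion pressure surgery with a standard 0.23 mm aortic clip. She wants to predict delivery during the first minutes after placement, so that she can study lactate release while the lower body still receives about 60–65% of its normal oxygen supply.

The prediction depends chiefly on the flow remaining. Assuming the familiar 40% reduction would overstate delivery about fourfold, because this clip initially blocks some 85% of aortic flow. Her experiment needs a gap nearer 0.43 mm, an older estimate that requires confirmation.

In steadily anesthetized pilot dams, she should record with a downstream flow probe for ten minutes before clipping and five afterward. She then adjusts the gap finely until clipped flow divided by baseline flow is 0.60–0.65. Multiplying baseline delivery by that measured ratio gives the prediction, provided oxygen content stays constant.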